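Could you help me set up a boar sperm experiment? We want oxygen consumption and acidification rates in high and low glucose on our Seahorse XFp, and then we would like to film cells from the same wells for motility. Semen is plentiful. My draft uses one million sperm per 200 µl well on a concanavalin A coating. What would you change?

Leave out the coating and measure a much denser, freely swimming suspension. Attachment restricts movement and makes cells hard to retrieve. Simply omitting it at your present load would leave little signal, however, because only the 1% of sperm inside the temporary 2 µl chamber are read.

Try 4, 8 and 12 million per well. Eight million gives stable rates with mouse sperm, but boar sperm need their own titration. Although the suspension looks crowded enough to suffocate, mixing replenishes oxygen between readings. Program a two-minute mix, a one-minute wait and a three-minute measurement, and choose a load whose raw oxygen rebounds completely and whose untreated rates stay level. If recovery falls short, mix longer or use fewer cells. Average cycles three to six.

When the run ends, resuspend and count each well. For both signals, use:

Rate per sperm = measured rate / (sperm per µl × 2 µl).

Watch for settling, which inflates this value. Motility after the assay is not established, so film an aliquot held outside the instrument for the same time as well.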